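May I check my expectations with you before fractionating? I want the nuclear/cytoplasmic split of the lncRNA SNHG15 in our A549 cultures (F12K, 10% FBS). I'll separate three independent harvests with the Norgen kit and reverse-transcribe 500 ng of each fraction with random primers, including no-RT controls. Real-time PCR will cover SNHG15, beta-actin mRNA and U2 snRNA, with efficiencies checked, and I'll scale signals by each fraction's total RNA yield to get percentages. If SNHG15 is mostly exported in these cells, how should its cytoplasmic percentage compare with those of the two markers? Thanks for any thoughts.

Let's write down what differs between our fractions besides SNHG15. The cytoplasm usually yields more RNA, so 500 ng represents fewer cells there. Multiplying each linear signal by total yield over 500 ng corrects this. Even DNA inflating the nuclear concentration reading cancels, since the same reading sets both input and scaling. Amplifiable DNA would not cancel, but our no-RT controls cover it.

Would reverse-transcription efficiency cancel? Not necessarily, because the fractions differ in composition and PCR efficiency checks do not test that step. Still, a twofold bias favouring the nucleus would only turn a true 80% cytoplasmic into 67%. Similarly purified fractions should differ less, and a shared bias preserves the ranking of our three RNAs.

Then we ask how SNHG15 differs from actin. It hosts an intronic snoRNA, so primers within one exon would also count nuclear precursor, and its spliced form may decay faster in the cytoplasm. Both would lower its cytoplasmic share, but probably not enough to resemble U2. Junction-spanning primers keep us on the mature RNA.

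If SNHG15 is mostly exported, we expect its cytoplasmic percentage to be near or somewhat below beta-actin's, and far above U2's. As rough guides, actin might read 75–90%, SNHG15 60–85% and U2 10–30%, the last reflecting some leakage and its brief cytoplasmic maturation. Your design should show that pattern.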